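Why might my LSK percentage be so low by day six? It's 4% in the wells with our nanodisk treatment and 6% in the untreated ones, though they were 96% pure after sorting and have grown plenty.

Most likely your cells have simply differentiated as they grew, which is normal. LSK cells are mostly multipotent progenitors, and in ordinary cytokine cultures, especially with serum, their progeny soon outnumber them. A few percent at day six is plausible, and since both groups fell, the nanodisks aren't the main cause.

Work out absolute numbers first by multiplying each well's live count by its LSK fraction. For example, 1,000 cells growing to 100,000 at 4% gives 4,000 LSK cells, roughly a fourfold gain. If treated wells have over 1.5 times as many cells as untreated ones, they contain more LSK cells despite the lower percentage. I wouldn't interpret 4% versus 6% until it repeats across independent sorts.

If the absolute numbers are also disappointing, I'd consider these, in order:

- The medium may favour differentiation. Serum, IL-3 and GM-CSF all encourage myeloid output, so try serum-free medium with SCF and TPO at about 50 ng/mL each.
- The wells may be overgrown, particularly if the medium is yellowing. Change half of it every two to three days and keep density below about a million cells per mL.
- The stain may be undercounting them. SCF drives c-Kit internalisation, so look for a lineage-negative, Sca-1-positive population sitting just below your c-Kit gate. Stain fresh marrow alongside, include a viability dye, and set gates with fluorescence-minus-one controls on cultured cells, which are more autofluorescent.

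Next time, sample on days two, four and six with counting beads. A gradual fall with rising CD11b or Gr-1 indicates differentiation, whereas early dimming of c-Kit alone suggests internalisation. If your disks carry a cargo, run matched empty disks alongside the untreated wells. ApoA-I/phospholipid disks alone can raise both total and LSK numbers in serum with SCF, though other media may differ, so a gain needn't all come from the cargo.

If you need mostly primitive cells, harvest at day three or four, or switch to serum-free polyvinyl alcohol medium with 10 ng/mL SCF and 100 ng/mL TPO on fibronectin. Confirm any apparent expansion with a colony assay, because LSK markers become less reliable in culture.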